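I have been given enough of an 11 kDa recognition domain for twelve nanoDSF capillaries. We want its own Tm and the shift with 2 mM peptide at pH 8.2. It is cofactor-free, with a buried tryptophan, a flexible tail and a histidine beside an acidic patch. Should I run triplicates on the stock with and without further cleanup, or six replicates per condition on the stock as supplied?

The second option spends everything on precision and takes the contents of the stock on trust. Yet a protein can leave purification holding something too small to see on a gel. When that something stabilises the folded molecule, I get a sharp, repeatable transition belonging to a complex.

A histidine next to carboxylates, at this pH, could make an accidental site for zinc. My baseline would then read high, and metal arriving with the peptide could pass for peptide binding. There may be none, but six identical melts could never tell me. A comparison could, provided that the cleanup removes metal, which another sizing column may not do.

I'll take the first option and use Chelex, since having no known metal site doesn't protect a protein from a metal-inflated Tm. Half the protein stays as supplied. The other half, along with separate portions of buffer and peptide, gets an hour of gentle mixing with buffer-equilibrated resin at about 50 mg per mL. Once the beads are out, I'll match pH and concentration. The twelve capillaries then cover untreated and treated protein, each with and without the corresponding peptide. Untreated minus treated gives the treatment effect, and the treated pair gives the baseline and shift to report.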